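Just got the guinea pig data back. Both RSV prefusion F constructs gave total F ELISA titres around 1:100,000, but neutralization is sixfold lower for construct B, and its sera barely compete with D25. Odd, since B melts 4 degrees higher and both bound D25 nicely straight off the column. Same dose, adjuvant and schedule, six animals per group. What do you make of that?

My best bet is that B lost its prefusion apex somewhere between the column and the animal. Total F titres would survive that, because postfusion F is immunogenic and retains sites II and IV, whereas much of the potent neutralization comes from sites Ø and V. The melting temperature doesn't protect you here, since it may report a different domain unfolding and says little about how quickly F flips during storage.

I'd consider these causes, in order:

1. B changed during storage or formulation. Compare fresh protein, a retained dosing aliquot and protein held in adjuvant for the real time and temperature, with A alongside. Measure D25 and AM14 binding relative to motavizumab, which recognises both conformations. Falling D25 with steady motavizumab indicates conformational loss, and negative stain of the unadjuvanted samples should reveal any postfusion molecules. If so, avoid freeze-thaw cycles, mix just before dosing or change the adjuvant, depending on which step does it.

2. B's apex is unstable at body temperature, or only a fraction was ever prefusion. A good D25 signal can hide either, because the antibody can trap the prefusion state. Measure the fraction that D25 can deplete, and follow binding over a week at 37°C. A failure here calls for further stabilisation, such as an added disulfide.

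3. B stays prefusion but directs antibodies elsewhere. Check for mutations or new glycans near the apex, and test the sera against any scaffold or trimerisation domain shared with your ELISA antigen, which could inflate the titres.

I'd start the protein comparison now, and also deplete both sets of sera with postfusion F. If that removes most of B's binding and neutralization while A's neutralization survives, B raised few prefusion-specific antibodies.

A sixfold gap backed by the competition data is unlikely to be noise, provided one or two animals aren't driving it. Take A forward for now, and rank future constructs by D25 binding retained after stress in adjuvant.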